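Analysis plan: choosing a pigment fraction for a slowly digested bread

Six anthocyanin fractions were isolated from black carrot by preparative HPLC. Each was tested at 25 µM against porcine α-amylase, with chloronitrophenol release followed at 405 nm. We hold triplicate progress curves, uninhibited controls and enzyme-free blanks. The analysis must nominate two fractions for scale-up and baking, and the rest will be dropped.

Every rate here was read optically in the presence of black carrot material. Even purified fractions can inflate apparent product release enough to conceal inhibition, and enzyme-free blanks leave this uncorrected. No fraction will therefore be dropped for matching or exceeding the control rate until it has undergone single-injection calorimetry.

1. We will equilibrate 1 mM substrate at 37 °C, alone or with 100 µM fraction, inject enzyme to about 5 nM, and record baseline-corrected power P(t) to completion.
2. Integration will give cumulative heat Q(t) and total heat Qtot, which should resemble the control's.
3. With starting substrate S0, we will plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot), comparing fractions at equal S.
4. We will repeat at 25 µM to distinguish interference from a dose effect. If only calorimetry detects inhibition there, its ranking will decide the nominations.

Findings vary between laboratories, so masking will be checked rather than presumed. We will verify anthocyanin concentrations and include cyanidin-3-glucoside under identical conditions. We will claim no inhibition constants or mechanism.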